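Dear student,

How far should you trust a marker away from home? Retinal researchers measure axon growth by staining βIII-tubulin. After the blood supply has been interrupted, though, more support cells migrate from cultured retina, and some take the stain, exaggerating regeneration.

Immunologists likewise use CD115 to recognize macrophages. In the mouse abdominal cavity, cells that appear to be dendritic cells bear it as well, so one tally gains what the other loses. Both errors come from assuming that a trait has only one owner.

Now to your project.

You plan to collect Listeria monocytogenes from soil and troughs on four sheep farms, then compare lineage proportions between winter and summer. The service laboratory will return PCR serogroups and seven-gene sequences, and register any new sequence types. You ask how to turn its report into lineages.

Translating IIb into lineage I would take another marker away from home. ORF2819, which defines IIb, is your tubulin or CD115, and the unexpected carriers are certain lineage III strains. Any on your farms would pad the lineage I total.

Lineage III can be common in fruit packinghouses; I can only suspect it in your samples. So let sequence decide for every new type. Six alleles shared with a member of an established clonal complex normally settle the lineage. Otherwise, join and align the seven genes and run a neighbor-joining analysis with references from all four lineages. Trust clear placement over serogroup, and request a genome when placement is uncertain.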